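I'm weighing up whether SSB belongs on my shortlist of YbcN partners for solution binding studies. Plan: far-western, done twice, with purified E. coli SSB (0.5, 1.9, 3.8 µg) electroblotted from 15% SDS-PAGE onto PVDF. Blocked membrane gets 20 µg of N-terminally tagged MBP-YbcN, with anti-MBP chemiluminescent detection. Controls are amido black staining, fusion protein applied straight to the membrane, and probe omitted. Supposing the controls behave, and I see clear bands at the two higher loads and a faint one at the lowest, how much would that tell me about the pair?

I start with what the antibody sees, which is MBP. Omitting the probe shows that the detection reagents do not recognise SSB, and applying fusion protein directly shows that detection works, but neither separates binding through YbcN from binding through its tag. For the tag to explain the result, MBP would have to stay on a few micrograms of SSB through blocking and washing. MBP is a soluble, mildly acidic and generally well-behaved partner, and I see no particular reason for it to bind SSB, which has an acidic tail of its own. I cannot exclude this without an MBP-only blot, but I think it is the less likely explanation.

I also wonder about the state of the SSB. After SDS-PAGE it is immobilised and only partly refolded at best, so I cannot assume native tetramers. Exposed hydrophobic surfaces could retain some probe, and stronger bands at higher loads would occur with either specific or nonspecific binding. However, roughly the last third of SSB is naturally disordered, and its known partners mostly bind the C-terminal tip. A site in that region needs no refolding, which makes SSB a reasonable subject for this method. The loads, roughly 25 to 200 pmol of monomer, are ordinary for a far-western, although the high local density can retain weak binders.

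I would therefore take the repeated, load-dependent bands as reasonable preliminary evidence that YbcN binds SSB, and I would put SSB on the shortlist. They would not give me an affinity, a stoichiometry or a binding site, or show that the pair associates in cells. I would take native SSB into the solution studies with nucleic-acid-free proteins, using either cleaved YbcN or an equimolar MBP-only control, which will settle the tag question along the way.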